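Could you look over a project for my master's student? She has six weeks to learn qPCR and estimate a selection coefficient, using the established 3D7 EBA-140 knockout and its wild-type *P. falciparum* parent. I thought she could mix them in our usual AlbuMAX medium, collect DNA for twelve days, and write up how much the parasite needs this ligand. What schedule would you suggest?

She would probably write that losing EBA-140 costs almost nothing, and miss a large effect. This line barely slips in AlbuMAX, but in human serum its ratio to wild type nearly halves every cycle. Build her project around both media.

In week one, she should prepare one medium with 0.5% AlbuMAX II and another with 10% O+ serum that has not been heat-inactivated. Reserve enough of each lot, and the same O+ erythrocytes, for the whole run. She can also calibrate her qPCR on DNA containing 0, 25, 50, 75 and 100% knockout.

In week two, she gives each line two cycles alone in each medium, then combines synchronized rings 1:1 in duplicate wells.

Over the next twelve days, she samples on days 0, 4, 8 and 12, which are cycles 0, 2, 4 and 6.

Finally, she measures the knockout fraction, p, and fits ln[p/(1−p)] against cycle number. Reversing the slope's sign gives the cost. Have her present two coefficients, each labeled with its supplement.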